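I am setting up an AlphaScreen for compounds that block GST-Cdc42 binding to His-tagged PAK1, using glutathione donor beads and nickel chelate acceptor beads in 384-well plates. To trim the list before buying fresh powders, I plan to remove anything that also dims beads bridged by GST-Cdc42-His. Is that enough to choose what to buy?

Add beads bridged by His-GST before removing anything, because your present control contains the target. In Cdc42–IQGAP1 HTRF, some disruptors of the native complex lower dual-tagged Cdc42 while sparing His-GST. That makes it worth checking with PAK1 and beads.

Titrate hits against both bridges at matched concentrations, using the same beads and buffer. Discard those dimming His-GST at similar doses. Buy the rest, and test any that dim only the Cdc42 bridge for binding to GST-free Cdc42, beside an unrelated protein with the same tag and label.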